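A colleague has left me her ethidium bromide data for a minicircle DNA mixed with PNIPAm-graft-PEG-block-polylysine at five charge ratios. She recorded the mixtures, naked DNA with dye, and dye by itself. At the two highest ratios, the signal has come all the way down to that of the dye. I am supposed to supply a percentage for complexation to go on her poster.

None of her wells contains polymer and dye without DNA. That matters, because this copolymer family can quench ethidium by roughly a quarter, so landing on the dye reading could hide considerable accessible DNA. That figure is tentative, and I must measure ours. I will rerun the plate with an identically treated, DNA-free blank at each polymer concentration. Relative dye accessibility is then 100 × (sample − matched blank)/(naked DNA − dye alone). Until I have those blanks, her poster gets only a provisional range and cannot say "complete".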